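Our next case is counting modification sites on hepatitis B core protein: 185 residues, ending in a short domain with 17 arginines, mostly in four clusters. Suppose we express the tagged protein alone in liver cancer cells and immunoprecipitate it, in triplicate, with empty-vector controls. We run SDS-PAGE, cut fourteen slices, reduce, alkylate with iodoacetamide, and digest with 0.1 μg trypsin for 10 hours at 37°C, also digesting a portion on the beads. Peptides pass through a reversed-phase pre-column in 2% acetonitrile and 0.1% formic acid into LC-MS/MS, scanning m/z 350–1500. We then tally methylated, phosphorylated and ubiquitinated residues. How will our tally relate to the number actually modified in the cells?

Our tally will probably fall short of the true number, with most of the missing sites in the arginine-rich tail.

Trypsin cuts after arginine and lysine. With 17 arginines packed into a short domain, a 10-hour digestion will reduce much of it to free arginine and peptides only a few residues long. These very polar fragments will largely wash through the reversed-phase pre-column, even at 2% acetonitrile. Many that remain will fall below m/z 350 when doubly charged, or be too short to identify confidently.

Would losing so small a part of the protein matter? It would here, because the tail holds most of the arginines available for methylation and the main phosphorylated serines. Methylation and nearby phosphates can hinder cleavage, so we may recover some longer modified peptides, but only a selective sample. The rest of the protein should give more usable peptides, making overall coverage look reassuring. Triplicates, fourteen slices and the on-bead digest all share the same enzyme and trapping step, so they will tend to miss the same sites.

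We should report our confidently assigned sites as a minimum, show a coverage map, and treat uncovered residues as unexamined. To get closer, we can use brief partial digestion or a protease that spares arginine, such as Glu-C, with better retention of polar peptides and electron-transfer fragmentation. Intact mass measurement would help show how many modifications each molecule carries.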